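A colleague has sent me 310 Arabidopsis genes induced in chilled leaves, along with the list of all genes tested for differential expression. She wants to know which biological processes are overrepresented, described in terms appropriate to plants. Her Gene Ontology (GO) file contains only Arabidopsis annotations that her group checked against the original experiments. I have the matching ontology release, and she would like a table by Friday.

Most people would start with an ordinary overrepresentation test on the supplied annotations, and that is right here.

I would hesitate if the file held predictions transferred from other kingdoms. Those invite deleting every non-plant term with its descendants and regulators, which also deletes some real plant processes. In that case I would build an allowed set upward from experimental annotations across green plants, review taxon conflicts individually, and move excluded predictions to their most specific allowed ancestors. But every annotation here was checked against an experiment in this species. There are no foreign predictions to repair and no branches to cut, so I will proceed as usual.

1. I will match the gene identifiers to the annotation file, remove duplicates, and exclude annotations with a NOT qualifier.
2. I will propagate biological process annotations upward through "is a" and "part of" links.
3. I will define the background as the N tested genes with at least one process annotation. Of these, n are induced.
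4. I will fix term size limits before seeing results, using 10 to 500 background genes.
5. For each term covering K background genes and k induced genes, I will run a one-sided Fisher's exact test on the counts k, n − k, K − k and N − K − n + k.
6. I will apply the Benjamini-Hochberg correction across all tested terms, using a false discovery rate of 0.05.
7. I will report the adjusted p-value, contributing genes and fold enrichment, (k/n)/(K/N), grouping terms driven by largely the same genes.

If an ancestor has an animal-sounding name, I will show the curated term beneath it that explains its presence. The table will also state the release and how many induced genes lacked annotations. Experimental coverage favors well-studied processes, so a missing term does not show that chilling leaves that process untouched.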